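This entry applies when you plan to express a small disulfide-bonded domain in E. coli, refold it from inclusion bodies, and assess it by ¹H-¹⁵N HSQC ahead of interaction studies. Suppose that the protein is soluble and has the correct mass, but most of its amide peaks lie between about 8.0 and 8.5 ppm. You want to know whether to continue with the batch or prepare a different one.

Keep the batch until you have seen it dilute and in detergent. Refolded TGM-D1 gives a similarly crowded spectrum, but shows many dispersed peaks, and roughly the expected total, at 20 μM in 10 mM CHAPS. Aggregation probably hides its rigid residues, although CHAPS may instead stabilize a weak fold. For other domains, these conditions are the starting point.

1. Dilute to about 20 μM and also raise CHAPS in steps to 10 mM.
2. Record a long HSQC and compare the peak count with the sequence. A few strong central peaks may remain even after recovery.
3. Test binding without CHAPS, since a negative result in detergent does not exclude it. Add 1.2 equivalents of unlabeled domain to the ¹⁵N-labeled partner and follow intensities as well as shifts. Include a nonbinding control, as nonspecific sticking can also erase peaks.
4. Before relying on the fold without detergent, split a 20 μM sample, add 10 mM CHAPS to one half, and record both identically.

Revisit disulfides, refolding and construct boundaries if the peaks stay clustered in step 2.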